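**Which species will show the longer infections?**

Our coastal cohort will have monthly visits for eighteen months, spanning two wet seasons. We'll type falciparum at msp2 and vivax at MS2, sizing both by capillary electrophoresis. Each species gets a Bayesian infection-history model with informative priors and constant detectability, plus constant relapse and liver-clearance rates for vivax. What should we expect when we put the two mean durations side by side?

**Best answer**

Only one side of your comparison has a built-in way to disappear and come back looking identical. Give a model that option, with weeks between observations, and it can explain the same data using quite different episode lengths. Any preference it has then shows up as a difference between the groups.

Vivax has that option, since liver relapses can carry the MS2 allele already seen. Models like yours are known to overuse it, chopping sustained infections into short episodes and making the wait to relapse too short as well. Falciparum duration is generally recovered, though it too is underestimated when detectability is low or the Weibull shape is small. So vivax may well look briefer, even if the true means are equal. Informative priors won't rule this out.

Before interpreting the gap, simulate each species separately under your visit schedule. Vary duration, shape, detectability and, for vivax, relapse rate. Include vivax means as long as the falciparum estimate and several times the vivax one, then refit with your original priors. If those long infections return estimates like yours, they remain credible explanations. In that case, label the vivax mean a probable lower bound, warn that relapse frequency is probably overstated, and don't claim from these numbers that vivax clears faster.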